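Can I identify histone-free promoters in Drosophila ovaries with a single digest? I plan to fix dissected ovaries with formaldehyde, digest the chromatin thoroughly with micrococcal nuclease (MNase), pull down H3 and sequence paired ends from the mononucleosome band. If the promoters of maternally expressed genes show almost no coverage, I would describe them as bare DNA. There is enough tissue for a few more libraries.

Best answer: Spend that tissue on a very light digest. In cross-linked fly S2 cells and budding yeast, many promoters that look bare yield short, histone-associated fragments under light digestion. Whether ovaries share this behavior needs checking, but if they do, your thorough digest and band selection would hide the signal.

Use two MNase concentrations at least tenfold apart, pull down H3 from both, and keep the small DNA. Separate fragments under 140 bp from those of 140–200 bp, making sure the split lies just below your nucleosome peak. Scale each class to its own total, since pooling swamps the short one, and plot both around transcription start sites for each digest.

Sequence until fragment count × 170 bp / mappable genome size is well above 240 overall and 1.3 for light-digest short fragments.

If a short-fragment peak occupies the trough, report histone-associated DNA there and analyze it separately. If the digest was very light, depth is ample and no peak appears, go on with your usual analysis.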